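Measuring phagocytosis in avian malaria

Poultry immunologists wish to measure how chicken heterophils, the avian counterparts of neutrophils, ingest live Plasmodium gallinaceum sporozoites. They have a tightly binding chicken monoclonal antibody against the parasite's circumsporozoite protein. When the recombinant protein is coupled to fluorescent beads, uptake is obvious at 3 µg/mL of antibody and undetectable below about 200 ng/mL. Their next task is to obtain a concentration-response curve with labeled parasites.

Such figures come from protein chemically attached to plastic, which may present antigen less effectively than a sporozoite's dense, repetitive coat. Beads can therefore suggest a dose a hundred times higher than live uptake requires, and carrying their range over risks overshooting the curve.

Begin at the bead floor and work downward: 200, 40, 8, 1.6, 0.32 and 0.064 ng/mL. Applying this approach to birds extrapolates from sparse evidence with human IgG1, so run a pilot that includes antibody-free wells. Lower the series if uptake is high everywhere, and raise it, monitoring parasite survival, if uptake has not leveled off.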